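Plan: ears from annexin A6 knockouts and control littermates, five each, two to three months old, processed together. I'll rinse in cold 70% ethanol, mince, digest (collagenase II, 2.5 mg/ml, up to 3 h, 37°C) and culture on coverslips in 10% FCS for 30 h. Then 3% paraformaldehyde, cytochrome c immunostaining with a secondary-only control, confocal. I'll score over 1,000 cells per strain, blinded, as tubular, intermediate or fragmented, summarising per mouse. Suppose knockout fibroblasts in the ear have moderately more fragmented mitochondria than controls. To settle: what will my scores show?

Mitochondria remodel within minutes to hours, so shapes scored after digestion and 30 hours of culture reflect the cells' continuing balance of fission and fusion. The knockout travels with the cells, however, and annexin A6 is an intracellular calcium- and membrane-binding protein, so its effect is likely to persist. Losing the difference would require it to depend mainly on the tissue environment, which nothing here suggests.

Isolation could also stress knockout cells more, particularly as annexin A6 contributes to membrane repair. To dominate the scores, that extra injury would have to persist through roughly a day of recovery in serum. Acute fragmentation generally reverses within hours, while badly damaged cells tend not to attach or reveal themselves by diffuse cytochrome c. Both genotypes are processed together, and the difference is assumed to exist in the ear already, so residual stress would more plausibly alter its size than its direction.

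The scores should therefore show a moderate shift in knockouts towards fragmented and intermediate mitochondria, with fewer tubular cells and possibly some overlap between individual mice. The direction should match that in the ear, although the exact percentages will describe cultured fibroblasts.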